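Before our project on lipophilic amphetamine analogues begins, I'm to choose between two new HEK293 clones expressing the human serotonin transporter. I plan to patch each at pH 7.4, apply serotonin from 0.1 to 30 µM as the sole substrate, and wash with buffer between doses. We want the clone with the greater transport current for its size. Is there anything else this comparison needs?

The analogues make me pause, because high-affinity lipophilic amine substrates can give shrunken currents, bell-shaped curves and rebinding tails. Reports vary by lab, so when those compounds arrive I'll test them here with a blocker switch and, if needed, pH 5.5.

This job uses only serotonin, though, and pH 7.4 with ordinary washes is right for that. I'll divide each baseline-subtracted steady current by cell capacitance and fit a saturation curve for each cell. I'll run the plan unchanged and pick the clone with the higher maximal current density.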